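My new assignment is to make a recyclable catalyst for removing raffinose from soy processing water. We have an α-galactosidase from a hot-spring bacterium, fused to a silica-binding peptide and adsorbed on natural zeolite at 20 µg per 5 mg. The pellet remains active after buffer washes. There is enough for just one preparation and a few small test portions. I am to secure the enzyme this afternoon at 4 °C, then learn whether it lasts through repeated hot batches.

My instinct is to spare the enzyme by using 0.5% glutaraldehyde, but too little crosslinking is the greater danger here. The peptide can let go, and the mineral has no amines to bond with. Only a web of linked proteins will stay put, and cold and sparse loading probably slow its growth. A mild dose might leave me half as much bound activity after elution.

With one attempt, I will use 10%. After saving an untreated pinch, I will suspend the pellet in 40 µL of 25% glutaraldehyde and 60 µL of 50 mM phosphate, pH 6. It will rotate for 1.5 hours at 4 °C and get three 500 µL washes.

Surviving those washes proves nothing, since the peptide manages that alone. I will extract treated and untreated portions with 1 M betaine, pH 6, three times for five minutes at room temperature, and assay the input, liquids and solids. Active liquid from the treated portion means more crosslinking is needed, whereas a reduced total suggests inactivation or hindered diffusion.

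I expect clumps. Since 10% is no established optimum, I will cycle both portions on raffinose itself.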